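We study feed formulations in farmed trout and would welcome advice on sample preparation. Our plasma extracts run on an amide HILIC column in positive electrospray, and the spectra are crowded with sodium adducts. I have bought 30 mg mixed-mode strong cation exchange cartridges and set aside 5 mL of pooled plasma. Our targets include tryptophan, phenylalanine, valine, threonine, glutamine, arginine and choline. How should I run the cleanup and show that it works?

Most people would look for smaller sodium adduct peaks, but that test can reject a successful cleanup. Adduct area is roughly proportional to recovery × ionization efficiency × adduct fraction. Sodium suppresses ionization, so removing over 90% can restore enough efficiency to outweigh a lower adduct fraction.

1. Locate sodium with its formate cluster at m/z 226.95. Expect [M+2Na−H]⁺ areas to rise for polar amino acids eluting after it, probably including threonine and glutamine. Expect falls for early, less polar tryptophan and phenylalanine, and perhaps no change for valine.
2. Precipitate 100 µL of plasma with 300 µL of cold acetonitrile. Pass the supernatant through a conditioned cartridge and keep the flow-through.
3. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which releases the sodium.
4. Combine all three fractions, dry them and reconstitute in 100 µL of 90% acetonitrile.
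5. Prepare matched, precipitated-only extracts. Also run an extraction blank, because cartridge plasticizers may suppress early peaks.
6. Confirm sodium removal from the cluster signal. Compare absolute areas between preparations, treating protonated ions and adducts separately.
7. Infuse labelled analytes after the column while injecting each extract type and a solvent blank. For each ion, plot 100 × (extract signal / blank signal) − 100 against time. Negative values show suppression. Compare the extracts at each target's retention time to see which effect dominates.
8. Test linearity at eight spiked levels, requiring at least five within ±15% of nominal, since adduct responses can saturate.

The predicted pattern rests on little evidence and its explanation is unproven, so let your own pairs establish the direction and size in trout. The cartridge may retain nearly all your choline and some arginine, so keep precipitated-only extracts for those.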